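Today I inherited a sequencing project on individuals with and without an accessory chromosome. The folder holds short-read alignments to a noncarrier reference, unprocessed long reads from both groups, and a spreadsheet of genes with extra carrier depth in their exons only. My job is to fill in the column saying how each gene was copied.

I am tempted to enter "retrotransposed" throughout, but would I even see extra introns? If they had diverged enough, their short reads would never align, and complete copies would look just like this.

I need the long reads, aligned twice. With a genomic aligner, I will look for carrier excess extending through variant-heavy introns, indicating full duplicates. That run can lose genuine retrocopies, so I will also give candidate reads, even clipped and unmapped ones, to splice-aware GMAP and look for exons joined directly. Genes with neither signature get "exons amplified, structure unknown."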